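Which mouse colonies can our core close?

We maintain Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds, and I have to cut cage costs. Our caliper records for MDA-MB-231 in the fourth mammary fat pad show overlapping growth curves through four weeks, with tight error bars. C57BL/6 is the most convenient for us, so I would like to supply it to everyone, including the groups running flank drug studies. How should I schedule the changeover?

Best answer: Keep your breeders until you have flank data. Your records support swapping hosts only for fat pad tumor size at that dose and time. This line can grow similarly across strains in the fat pad, yet much better in NOD than in C57BL/6 under the skin. Tight error bars cannot speak for an untested site.

Randomize age-matched females of each strain to flank or fat pad, and give each 2.5 million cells in 100 µL of PBS without Matrigel. Record length × width²/2 for four weeks, comparing around day 21. Fit log volume against strain, site, time and their interactions, with mouse as a random effect. Test strain by site, and calculate strain ratios with confidence intervals at each site.

Move the flank users only if the flank interval excludes a loss of growth that would matter to them. Until then, NOD is their best starting host. Keep offering both sites, too, because a host stromal gene can affect fat pad tumors without detectably changing flank growth.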